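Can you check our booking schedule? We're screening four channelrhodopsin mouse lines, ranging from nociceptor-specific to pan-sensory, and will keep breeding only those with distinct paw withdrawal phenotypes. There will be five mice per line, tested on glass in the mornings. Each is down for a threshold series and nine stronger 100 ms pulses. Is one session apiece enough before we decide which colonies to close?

That depends on what the session can reveal, and yours sorts candidates using only stimuli that switch on instantly. Such stimuli bunch the firing of different cell types together, possibly obscuring effects that they have on each other when engaged slowly.

In your broader lines, touch fibers might restrain nociceptive signaling. That account is unconfirmed, and ramps won't necessarily separate every pair, but the screen risks labeling distinct lines as redundant. You could close a useful colony.

Book time for a second waveform, since similarity under pulses can give way to a sharp difference under slowly increasing light. Reserve a pilot day to choose one 15 s linear ramp for all lines, aiming initially for withdrawal at 1–2 s in the fastest. Then allow at least seven ramps per mouse, counterbalanced with pulses. At two minutes between trials, that adds roughly a quarter of an hour per animal, or about five hours overall. Close no colony until you have compared the mice's median ramp latencies and their individual coefficients of variation, because erratic timing can itself be the phenotype.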